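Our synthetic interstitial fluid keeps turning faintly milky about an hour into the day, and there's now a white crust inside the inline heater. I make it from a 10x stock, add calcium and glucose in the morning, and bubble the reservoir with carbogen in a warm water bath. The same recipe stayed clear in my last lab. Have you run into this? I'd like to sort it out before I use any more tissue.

This sounds like calcium carbonate, possibly with some calcium phosphate, precipitating as the buffer loses CO2 and turns alkaline. Warming drives off CO2 and makes calcium carbonate less soluble, which explains the crust in the heater.

I'd check these in order:

1. The gassing may be inadequate or too late. Confirm that the cylinder is 95% O2 and 5% CO2, since pure oxygen strips CO2 out. Bubble the fully diluted solution through a fine stone for 15 to 20 minutes, then add dissolved calcium slowly while stirring. Keep it gassed and loosely covered, at about pH 7.4.

2. The solution may be overheating or losing gas in the line. Measure the water bath and heater outlet temperatures, and use the lowest settings that give 32°C in the chamber. Replace long silicone runs, which leak CO2, with less permeable tubing, and turn the heater off whenever flow stops.

3. The stock may be off. Bicarbonate stocks become alkaline in storage, so leave it out of the 10x and add it fresh. Check the weights and salt hydrates too. Usual final concentrations are about 26 mM bicarbonate, 1.7 mM monobasic phosphate and 1.5 to 2 mM calcium. Accidentally using dibasic phosphate raises the pH.

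To tell these apart, run a morning without tissue, measuring pH in the reservoir and at the outlet every 20 minutes. A reservoir climbing above about 7.5 points to gassing, while a rise only at the outlet points to the heater or tubing. If it clouds at pH 7.4, remake everything from powder. A cloudy sample that clears with a drop of HCl confirms mineral precipitate.

Before that run, descale the heater with dilute citric acid, if the manufacturer allows, and rinse thoroughly, because leftover crystals seed more. Discard cloudy buffer, since filtering won't restore the lost calcium. Once it stays clear at pH 7.4 for the length of an experiment, you can go back to tissue.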